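An RNA hairpin with no target in the fly can still activate the energy sensor AMPK when expressed in neurons, possibly by engaging the gene-silencing machinery. Against flies expressing no hairpin, a knockdown therefore seems to have a gene-specific effect, and a second hairpin can repeat the illusion.

Lipid-protein disks that deliver a signalling protein to mouse blood progenitors can increase cell numbers with nothing aboard. The reason is unknown, but comparing loaded disks with buffer assigns that growth to the protein. In both experiments, the means of intervening has an effect that the control never experiences.

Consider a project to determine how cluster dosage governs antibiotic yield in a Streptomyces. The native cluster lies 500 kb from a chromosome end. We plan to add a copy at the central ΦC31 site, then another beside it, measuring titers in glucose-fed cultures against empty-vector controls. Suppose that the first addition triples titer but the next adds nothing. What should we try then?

The only successful step would be the one that also introduced a new setting. Since a comparison with no addition bundles setting and substance together, the substance may be getting undeserved credit. The central location corresponds to hairpin expression or the disk, and copy number to the target gene or cargo. The tempting account, that dosage limits yield until two copies saturate it, could thus be wrong from the start. Unlike an empty disk, however, an empty vector cannot expose the problem, because it has no cluster for the location to act on.

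One relocated copy can give the same titer as native and added copies together. Support for this is limited, and other laboratories find no gain, so test it next. Delete the native cluster, integrate a single verified copy at ΦC31, and ferment several clones beside the earlier strains. A return to empty-vector titer supports dosage. If titer remains tripled, report that relocation suffices, while allowing that precursor supply may be capping the high producers.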